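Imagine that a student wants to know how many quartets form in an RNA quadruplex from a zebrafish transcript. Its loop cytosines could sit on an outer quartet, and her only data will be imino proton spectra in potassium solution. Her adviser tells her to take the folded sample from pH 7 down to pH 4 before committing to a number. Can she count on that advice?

Yes, as a check. Acidifying restores a cytosine-capped quartet's signal, invisible at neutrality, in one brominated DNA, though the same loss is not established in RNA. She should titrate stepwise, never reannealing, and compare spectra. Unchanged spectra mean that her neutral count stands. A new family of aromatic peaks suggests refolding, so she must not carry the acidic count back. More imino area from an unchanged fold and population means that protons were hidden. In that case she confirms that they are quartet protons, expresses the fold's maximum Hoogsteen imino area in protons, and divides by four.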